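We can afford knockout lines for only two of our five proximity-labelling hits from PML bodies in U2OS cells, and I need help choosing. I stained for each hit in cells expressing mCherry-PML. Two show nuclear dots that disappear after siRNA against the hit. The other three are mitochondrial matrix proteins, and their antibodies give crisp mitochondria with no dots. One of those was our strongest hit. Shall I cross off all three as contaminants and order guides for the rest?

Your two positives need no further detection control, but the other three cannot be ranked yet. Their antibodies might work everywhere except inside PML bodies. Evidence for this failure is limited, but it could cost you your best candidate, and successfully staining PML or mCherry would not exclude it.

For each, build a GFP fusion that lacks the mitochondrial import signal and retains the epitopes. Transfect it with and without mCherry-PML. Process these and your experimental cells together with that candidate's antibody and a far-red secondary. Verify that diffuse fusion is recognised, include low expressers, and expose endogenous samples separately. At GFP-positive PML bodies, divide body signal by adjacent nucleoplasmic signal in each channel after background subtraction.

Demote a candidate only if its antibody reports the fusion's enrichment while endogenous staining stays flat. If the antibody misses green bodies, or the fusion never reaches them, keep that hit as unresolved and consider another antibody or endogenous tagging before ordering guides. Don't promote a hit merely because its overexpressed fusion enters the bodies.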